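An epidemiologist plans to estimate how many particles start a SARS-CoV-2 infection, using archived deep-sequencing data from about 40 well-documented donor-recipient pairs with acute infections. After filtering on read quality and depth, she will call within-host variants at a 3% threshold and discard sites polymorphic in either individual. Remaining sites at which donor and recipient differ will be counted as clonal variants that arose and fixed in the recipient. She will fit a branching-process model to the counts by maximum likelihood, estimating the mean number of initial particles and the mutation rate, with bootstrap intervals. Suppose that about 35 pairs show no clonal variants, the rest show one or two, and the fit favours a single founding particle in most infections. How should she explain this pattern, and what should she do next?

A new mutation becomes clonal only if it arises very early and all unmutated lineages die out. This happens occasionally with one founder and almost never with many. Zeros alone could reflect either many founders or rare mutation, so the five or so positive pairs carry much of the information. Rare donor variants below 3% could mimic new mutations, but their fixation would also require a narrow bottleneck.

She should next check those sites in the donor reads, vary the calling threshold and confirm parameter recovery by simulation. She can then report, with bootstrap intervals, that the pattern supports a tight bottleneck, usually one successful founding particle.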